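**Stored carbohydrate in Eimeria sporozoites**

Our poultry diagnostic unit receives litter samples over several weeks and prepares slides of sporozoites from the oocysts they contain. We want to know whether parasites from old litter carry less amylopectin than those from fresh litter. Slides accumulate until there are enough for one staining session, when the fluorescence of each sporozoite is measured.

Fix the slides for 30 minutes in 4% paraformaldehyde in phosphate-buffered saline (PBS), and bank them in PBS at 4 °C. This advice rests on qualitative evidence from Toxoplasma cysts, so it needs confirming in Eimeria.

1. Keep routine slides out of methanol. Alcohol seems protective, but granular amylopectin is insoluble in water anyway. In Toxoplasma, fixing and storing in methanol at −20 °C reduces periodic acid–Schiff fluorescence, although trends remain. Here, such a loss could make partly depleted sporozoites look empty.
2. Divide the first sample between the two preservation methods and stain the halves side by side. This shows whether the advice transfers. Never pool their intensities.
3. Compare briefly stored and long-stored slides from one sample, because the safe holding time is unknown and slide age could be confused with litter age.
4. Keep staining times, exposure and intensity cutoffs constant, so that brightness is comparable between samples.
5. Predigest a spare slide with 10–25 units of amyloglucosidase in pH 4.6 citrate buffer overnight at room temperature. Losing most of the signal relative to buffer alone confirms that you are measuring storage glucan.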